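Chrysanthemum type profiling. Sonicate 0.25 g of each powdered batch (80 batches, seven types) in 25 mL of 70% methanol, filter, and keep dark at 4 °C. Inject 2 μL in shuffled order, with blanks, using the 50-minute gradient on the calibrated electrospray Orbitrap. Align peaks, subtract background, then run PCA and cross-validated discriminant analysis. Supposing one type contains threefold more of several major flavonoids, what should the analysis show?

We can start by asking whether a threefold difference survives into the vial. We have 10 mg of powder per mL, so a major flavonoid at roughly 0.1 to 1% of dry weight gives 10 to 100 µg/mL. The common glycosides should generally dissolve at that level in 70% methanol, and cold, dark storage protects them. A poorly soluble one might partly precipitate, but erasing the contrast would require several to hit their limits together, which is unlikely.

Next we consider whether the electrospray flattens the difference. Our 2 µL carries roughly 20 to 200 ng of each major compound, so the strongest peaks could respond less than proportionally. Threefold might read as twofold, but we would need an almost flat response to lose it. The long gradient limits coelution, and a diluted extract would reveal compression. Shuffling keeps instrument drift from tracking type.

Finally, PCA follows total variance, so the other six types could dominate its first axes. However, several flavonoids rising together, each with related ions, in about eleven of 80 batches make a substantial correlated signal.

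We should therefore see that type's batches group together and shift away from the others on a leading component, though not necessarily the first. Those flavonoids should load in that direction and rank among the strongest discriminating features, with peak ratios near or somewhat below three. Cross-validation should classify that type well above chance, assuming ordinary batch variation. Whether the other six separate depends on their own chemistry.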